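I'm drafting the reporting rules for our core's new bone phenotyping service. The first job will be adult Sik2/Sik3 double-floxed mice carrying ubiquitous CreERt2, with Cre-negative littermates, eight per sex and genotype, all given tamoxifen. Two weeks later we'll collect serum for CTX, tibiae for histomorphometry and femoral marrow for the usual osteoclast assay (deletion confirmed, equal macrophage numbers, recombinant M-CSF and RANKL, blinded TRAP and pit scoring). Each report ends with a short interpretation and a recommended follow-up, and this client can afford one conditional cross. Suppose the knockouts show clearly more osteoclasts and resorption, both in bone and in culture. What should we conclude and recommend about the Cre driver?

The tempting reading is that increased resorption in culture demonstrates an osteoclast-intrinsic defect and so justifies a myeloid or osteoclast Cre driver. Several alternatives are already controlled. Both groups receive tamoxifen, deletion is confirmed, scoring is blind, and equal plating removes a simple difference in macrophage number. Recombinant M-CSF and RANKL also largely remove dependence on stromal signals in the dish.

However, the cells have spent two weeks in an animal lacking both kinases throughout its tissues. PTH signals in osteoblasts and osteocytes partly by inhibiting SIKs, so deleting Sik2 and Sik3 there should mimic sustained PTH action, raising RANKL and remodelling the marrow environment. Equal numbers of macrophages from that marrow need not contain equal proportions of primed osteoclast precursors. Expansion in M-CSF might erase that history, but this cannot be assumed. The same pair of results could therefore arise from an intrinsic defect, from conditioning by bone cells, or from both. Even a real intrinsic effect need not explain most of the resorption in vivo.

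With only one cross available, this ambiguity matters, and the existing colony offers a cheap way to narrow it. Marrow macrophages from tamoxifen-naive CreERt2 mice and Cre-negative littermates can be treated with 4-hydroxytamoxifen or vehicle and put through the same assay, so that deletion occurs without prior exposure to mutant bone.

The report should conclude that global adult deletion increases osteoclast formation and resorption, with the responsible lineage unresolved, and recommend this culture deletion before breeding. If it reproduces the enhancement, a myeloid driver such as LysM-Cre is justified to test its contribution in vivo. If it does not, an osteoblast/osteocyte driver such as Dmp1-Cre is the better choice. Choosing an osteoclast driver from the present results alone carries a substantial risk of spending the only cross on the wrong lineage.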